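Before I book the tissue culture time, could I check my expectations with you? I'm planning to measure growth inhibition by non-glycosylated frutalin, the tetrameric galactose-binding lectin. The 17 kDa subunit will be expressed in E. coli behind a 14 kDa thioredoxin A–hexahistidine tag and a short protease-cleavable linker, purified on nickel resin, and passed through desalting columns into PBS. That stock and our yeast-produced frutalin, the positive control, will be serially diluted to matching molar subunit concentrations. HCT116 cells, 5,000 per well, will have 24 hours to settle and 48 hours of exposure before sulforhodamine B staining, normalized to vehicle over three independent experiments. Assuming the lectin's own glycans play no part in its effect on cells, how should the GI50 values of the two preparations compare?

I notice that there is no cleavage step, so the comparison is between a roughly 31 kDa fusion and the yeast lectin. Matching molar subunit concentrations handles the extra mass, provided the fusion's own mass or extinction coefficient is used.

Could the retained tag obstruct tetramer formation or cell binding? That would not cancel, but a large shift would require it to disable most subunits or substantially weaken their binding. Thioredoxin is a compact, soluble, normally monomeric partner, and a linker gives it room to move away from the lectin. Some hindrance is plausible, but size alone gives me little reason to expect inactivation. Jacalin-type lectins also gain sugar affinity through proteolytic maturation in the plant, but neither microbial host is expected to perform that processing, so this limitation should be shared.

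I also wonder whether the bacterial preparation could affect growth independently. Thioredoxin outside cells is unlikely to inhibit growth appreciably, desalting removes most imidazole, and HCT116 cells respond weakly to endotoxin. These would need to cause a sizeable part of a 50% growth reduction to move the answer, which seems unlikely.

Given your assumption about glycans, I would expect broadly similar GI50 values on a molar subunit basis, within roughly two- to threefold, with any difference more likely making the fusion weaker. I would go ahead and book the time, reporting the result as that of the fusion. If it proves much weaker, I would cleave off the tag and retest before attributing the difference to the lectin itself.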